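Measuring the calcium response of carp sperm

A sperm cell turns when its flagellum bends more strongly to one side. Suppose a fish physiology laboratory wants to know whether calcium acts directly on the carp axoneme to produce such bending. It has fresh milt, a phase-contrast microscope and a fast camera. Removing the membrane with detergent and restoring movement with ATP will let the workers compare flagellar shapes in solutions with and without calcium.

The most consequential choice is the ATP concentration, and it should be made at the highest calcium level to be studied. Borrowing a millimolar recipe, or tuning for speed in EGTA, can leave nothing to measure in calcium. In zebrafish, increasing ATP accelerates beating but reduces the share of cells that start, and at pCa 4 a mere 150–200 µM can prevent movement. The mechanism is unknown and the threshold rests on limited evidence. Many species do well at millimolar ATP, so carp needs its own titration.

The zebrafish buffer offers a starting point: 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Mix milt with 20 volumes of this buffer containing 0.1 mM EGTA, and keep it on ice for no more than an hour. Dilute portions into 10 volumes of buffer containing 50 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂. The ADP narrows the spread of frequencies.

Repeat at 100, 150 and 200 µM ATP with ADP unchanged, going higher if reactivation holds up. Record how many cells beat and how fast as separate quantities. The concentration that sustains the most steady beating in calcium becomes the standard for every sample, even if the beat is slow. Failure confined to calcium calls first for less ATP.

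Next, record cells anchored by the head, with tails free, at roughly 100 frames per second, or faster if needed to trace five frames per cycle. Pool the tangent angles from one cycle and fit θ(s) = κs + b, where s is arc length. Asymmetry is |κ|. Residuals should oscillate evenly, and skewed ones suggest fitting regions separately. Always give the fraction beating with the waveforms, and do not treat these frequencies as those of intact sperm.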